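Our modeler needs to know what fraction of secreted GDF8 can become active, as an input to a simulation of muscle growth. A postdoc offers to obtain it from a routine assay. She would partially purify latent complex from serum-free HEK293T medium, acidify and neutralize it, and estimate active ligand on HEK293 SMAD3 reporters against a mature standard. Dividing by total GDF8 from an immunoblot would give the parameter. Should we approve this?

Reporter readings arise from whatever stimulates SMAD3 in the well, and the standard curve relabels all of it as GDF8. After acid, HEK293T material prepared this way stimulates these cells even without a GDF8 construct. Her numerator would include that activity and push the parameter upward.

Ask her to carry empty-vector medium through the same purification. She should assay it acid-treated and untreated, with treated buffer, at the working dilution. If buffer signals, she must correct the neutralization and repeat. Activated sample and mock should also be run with and without 100 nM GASP1, which antagonizes GDF8 while sparing the background. Pure mature GDF8 will confirm the blockade.

If the background could alter the simulation's conclusions, she should transfect reporters with plasmid encoding the activating protease TLL2, at 50 ng per well of a 96-well plate, and add latent complex 24 hours later. Mock, GASP1 and no-TLL2 wells belong on that plate.

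"Do we actually know why empty-vector medium lights up?" the modeler asks.

The cause remains open. Acid might release a host ligand, or salt and leftover acidity might affect the cells. TLL2 avoids the background regardless. Since it might not activate every molecule, use its result as a lower bound in the model.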